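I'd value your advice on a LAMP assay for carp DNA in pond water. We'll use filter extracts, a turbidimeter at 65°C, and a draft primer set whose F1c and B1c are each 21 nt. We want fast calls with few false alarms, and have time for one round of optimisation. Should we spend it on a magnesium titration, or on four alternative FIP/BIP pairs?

Your draft gives a full primer's length to segments whose binding partners will lie on the same strand. Such neighbours find each other readily, which probably lets them work even when their calculated melting temperature is well below the reaction temperature. Bases beyond what they need may mainly offer footholds for unwanted pairing.

In your set, these are F1c and B1c, carried on the longest and most concentrated primers in the tube. Magnesium affects wanted and unwanted amplification alike, so titration might persuade you that speed must come with false carp detections, while stem length goes unexamined.

I would buy the primers, and make them progressively shorter. Reducing both stems to 12-17 nt often speeds LAMP or quiets its blanks. I can only suspect that this carries over to a turbidity mix, so test it directly. Delete 5′ bases from F1c and B1c together until you have pairs near 17, 15-16, 14 and 12 nt, spanning stem Tm values of about 57°C to 40°C. Follow replicate positives and blanks for 90 minutes. Select first for the cleanest worst blank and then for speed, and verify that pair with about 20 negatives and dilutions in pond extract.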